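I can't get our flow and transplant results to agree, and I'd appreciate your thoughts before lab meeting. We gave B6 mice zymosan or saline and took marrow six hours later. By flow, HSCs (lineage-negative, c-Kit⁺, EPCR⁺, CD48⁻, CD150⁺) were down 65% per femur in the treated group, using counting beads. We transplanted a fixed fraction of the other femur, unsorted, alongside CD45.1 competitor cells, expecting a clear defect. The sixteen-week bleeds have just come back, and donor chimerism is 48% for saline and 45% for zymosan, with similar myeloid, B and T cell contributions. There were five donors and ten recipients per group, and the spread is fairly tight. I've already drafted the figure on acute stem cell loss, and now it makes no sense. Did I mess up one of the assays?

Probably neither. My best bet is that the HSCs were still there at six hours but had downregulated EPCR and slipped out of your gate. Starting from 48% chimerism, a true 65% loss predicts about 24% against the same competitor dose, which your transplant should have detected.

I'd consider these causes, in order:

1. The cells lost surface EPCR or, less likely, c-Kit. EPCR falls on HSCs within hours of LPS and also in fungal infection, so zymosan probably does the same. c-Kit can be shed or internalized, but an unsorted graft includes the cells regardless. Overlay both markers on lineage-negative CD150⁺ CD48⁻ cells and recount without each requirement. If the gap closes, that supports marker loss, although the wider gate includes progenitors. If you stained Sca-1, count lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells and report EPCR separately. That gate is probably steadier this early, but compare Sca-1 intensity between groups, since inflammation can induce it.

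2. They moved across another boundary. Look for increased CD48 or lineage signal, particularly if your cocktail contains CD11b, which I'd omit next time.

3. Recovery was poorer in the treated flow samples. Inflamed marrow can clump, and beads added at the end won't correct for earlier losses. Compare viability and other populations, and in future count an aliquot before lysis and washing.

Real loss offset by better engraftment per surviving cell is less likely, as each would need to perform about two and a half times as well.

Reanalyze your existing files before lab meeting, since that may be enough to separate these. Then repeat the flow, including Sca-1, at 0, 6, 24 and 72 hours with four or five mice each. A rebound by 24 hours with little EdU incorporation would favor marker recovery, and blood and spleen samples would show any mobilization. If it remains unclear, sort and transplant the EPCR-positive and EPCR-low SLAM fractions from both groups. Activity shifting into the low fraction after zymosan would be direct evidence.

Keep the figure, but put the recount and transplant beside it and retitle it "Zymosan reduces EPCR⁺ SLAM cells while long-term repopulating activity is preserved." Run the statistics on the five donors per group, averaging recipients that shared a donor.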